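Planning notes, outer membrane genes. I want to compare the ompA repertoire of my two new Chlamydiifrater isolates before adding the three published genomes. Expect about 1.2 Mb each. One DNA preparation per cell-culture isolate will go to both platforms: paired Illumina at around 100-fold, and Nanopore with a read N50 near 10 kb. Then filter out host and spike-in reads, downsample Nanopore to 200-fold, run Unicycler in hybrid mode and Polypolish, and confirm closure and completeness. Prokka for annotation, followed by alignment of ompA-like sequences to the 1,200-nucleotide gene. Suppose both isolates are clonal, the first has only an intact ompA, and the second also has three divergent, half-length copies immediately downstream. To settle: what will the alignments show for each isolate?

Unicycler builds a graph from the accurate Illumina reads and uses the Nanopore reads to find the path through repeats. Polypolish then corrects remaining small errors, including those in repeated sequence. A tandem array is resolved when individual long reads cross it and anchor in unique DNA on both sides. Both read sets come from one preparation of a clonal isolate, so they should describe the same arrangement.

Could the extra copies collapse into one? The intact gene plus three copies of about 600 nucleotides comes to roughly 3 kb, with a little more for spacers. At 200-fold coverage and an N50 near 10 kb, I expect on the order of a hundred reads to span that. The copies are also divergent, which helps separate them in the short-read graph. Collapse is not a realistic worry, and each chromosome should close at about 1.2 Mb.

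Prokka may call the short copies hypothetical proteins or skip any with broken reading frames, so I will collect the ompA-like sequences by similarity to the assembly itself, using a translated search.

The first isolate will show one sequence aligning over essentially the full 1,200 nucleotides, with no additional ompA copies beside it.

The second will show four sequences: the intact gene and three partial matches at separate, consecutive positions immediately downstream. Each partial copy will cover up to roughly 600 nucleotides of the reference, at lower identity than the intact gene. The alignments will show which part of ompA each corresponds to, although they will not tell me whether it is expressed.

I can record this as a real difference in repertoire, one intact gene against one intact gene plus three partial copies, and go on to add the three published genomes.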